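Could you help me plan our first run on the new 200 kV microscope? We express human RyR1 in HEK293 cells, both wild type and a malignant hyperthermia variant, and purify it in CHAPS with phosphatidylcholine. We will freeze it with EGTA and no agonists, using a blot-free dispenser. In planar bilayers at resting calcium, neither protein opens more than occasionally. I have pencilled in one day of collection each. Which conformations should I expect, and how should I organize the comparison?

Expect closed wild type, but be ready for a mostly open variant. CHAPS with lipid can act as an activator, and a mutation that weakens closed-state contacts may yield to a push that wild type resists. Changing the microscope or dispenser does not remove that push.

1. Before fixing the schedule, record both proteins in bilayers with 2 mM ATP at 40 nM free calcium. Your resting traces cannot reveal sensitization, because both channels barely open. If the stimulated variant opens much more, plan for a possible open majority.

2. Give both proteins identical detergent, lipid, buffer, grid support and processing. The variant's class fractions are interpretable only beside this control. Even then, closed wild type does not prove that the conditions are neutral.

3. Treat any change of preparation as a possible change in gating. Tween-20 may favor closure relative to CHAPS. Nanodiscs can cause preferred orientation, and the fluorinated detergents used to fix it also affect gating.

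4. Classify a pilot, then collect N/(p × f) micrographs, where N is the particles required, p is usable particles per micrograph, and f is the rarest desired state's fraction. Allow extra for the variant, which may resolve less well and may never give a usable closed class.

5. If you need both states, try calcium-free calmodulin on both proteins. It may shift them in different directions.

6. Assign states from the inner helices and gate radius, since an intermediate cytosolic shell can accompany an open pore. Compare closed with closed and open with open. The largest differences may lie in a small closed class.

7. Check that open fractions rank in the same order as stimulated activity, but do not report them as physiological open probabilities.

The evidence is narrow. Detergent is only the probable cause, and not every disease mutant opens, so let your pilot decide the booking.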